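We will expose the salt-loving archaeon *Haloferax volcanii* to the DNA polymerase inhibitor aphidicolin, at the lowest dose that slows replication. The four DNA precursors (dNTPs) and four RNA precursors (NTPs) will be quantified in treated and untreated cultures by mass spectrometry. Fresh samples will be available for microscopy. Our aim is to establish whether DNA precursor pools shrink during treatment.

We will count intact cells by dye exclusion, because raw amounts can mislead. In *Sulfolobus solfataricus*, hydroxyurea lowers raw nucleotides and viability while raising dATP, dGTP and dTTP relative to NTPs. Which dNTPs rise varies by system and laboratory, so each will be assessed separately in *Haloferax*.

NTPs per intact cell will be examined first, since an increase could make a falling ratio resemble restricted supply. If they are stable, our endpoint will be each dNTP divided by summed NTPs. Otherwise, it will be each dNTP per intact cell.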